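Remove calcium from negatively charged vesicles in low-salt buffer, and a transporter within them can stop. Restoring calcium revives it, even without its calcium sensor, but so does magnesium. The membranes probably just require divalent ions.

Nanodisks, lipid-protein carriers for signalling molecules, offer a second example. They can expand mouse blood progenitors even when empty, by an unknown route, flattering any cargo compared with buffer. Both errors come to light when a similar material fills the gap in the control.

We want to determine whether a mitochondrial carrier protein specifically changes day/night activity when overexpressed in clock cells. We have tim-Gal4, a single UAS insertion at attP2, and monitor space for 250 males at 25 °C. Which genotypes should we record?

Overexpression supplies both an identity and a quantity of material, and quantity can act by itself. Parental flies alone would be our calcium-free or buffer condition, inviting us to exaggerate the protein's contribution. We need an equivalent of magnesium or the empty disk.

Since tim-Gal4 expression of unrelated proteins can change day/night activity despite normal period and rhythm strength, driver-only and UAS-only flies are insufficient. No protein is guaranteed neutral, so use two. Drive lacZ and luciferase from attP2 in the same background, and include all four parental lines. Record 32 males of all seven genotypes together. Calculate (day − night)/(day + night) activity per fly, and claim specificity only if the carrier differs from both unrelated proteins and its parents.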